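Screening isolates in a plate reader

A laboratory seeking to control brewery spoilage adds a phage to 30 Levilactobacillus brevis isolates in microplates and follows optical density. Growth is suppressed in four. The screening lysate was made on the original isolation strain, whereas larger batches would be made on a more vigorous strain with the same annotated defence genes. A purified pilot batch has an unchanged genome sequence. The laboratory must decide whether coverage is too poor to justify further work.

The decision should wait until the pilot batch has been screened. Growth curves describe a phage together with the strain that last produced it, and a new producer may raise or lower coverage severalfold. A candidate that suppressed a handful of isolates might suppress most of them. Purity and sequence identity offer no assurance, since marks such as methylation travel on the packaged DNA and escape routine sequencing. Nor do matching defence genes establish matching enzyme activity.

Prepare stocks on both strains from one purified plaque, and titre them on a common reference strain. Challenge every isolate in triplicate at the same ratio of phage to cells, including phage-free wells and applying one inhibition threshold. Report coverage for each stock, and base the decision on the one made in the intended production strain. Confirm new positives by plating dilutions for plaques.

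Evidence for the size of these shifts is limited and rests on spot tests, so no fixed multiplier applies to broth. Little gain is expected among isolates lacking the receptor.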